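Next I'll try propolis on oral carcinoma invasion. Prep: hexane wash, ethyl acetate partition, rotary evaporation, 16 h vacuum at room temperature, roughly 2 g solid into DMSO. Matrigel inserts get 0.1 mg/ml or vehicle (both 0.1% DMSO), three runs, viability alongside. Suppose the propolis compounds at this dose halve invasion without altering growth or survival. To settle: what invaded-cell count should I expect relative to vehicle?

The vehicle matches the DMSO, but only the extract has been in ethyl acetate, so could leftover solvent add an effect of its own? Rotary evaporation and 16 h under vacuum should remove most of it, although a sticky resin can trap some. Taking a pessimistic 5% by weight, 0.1 mg/ml extract would bring 5 µg/ml ethyl acetate into the medium, which is roughly 60 µM or 0.0005%. Effects of this solvent on cultured cells generally need millimolar concentrations or more, and the 0.1% DMSO in both arms is about 200 times more plentiful. Evaporation and hydrolysis at 37°C will lower it further. That is too little to shift invasion or viability.

With growth and survival unchanged, both arms have the same number of live cells available to cross the Matrigel, so the count will track invasion directly. I should expect **about 50% of the vehicle count**, for example 100 invaded cells per field against 200, with ordinary scatter across the three runs.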